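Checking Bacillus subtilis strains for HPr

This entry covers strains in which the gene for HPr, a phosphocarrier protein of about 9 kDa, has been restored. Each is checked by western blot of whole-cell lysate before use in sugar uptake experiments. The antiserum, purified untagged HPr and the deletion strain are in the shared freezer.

1. Match growth and cell equivalents for test and deletion lysates, so their backgrounds are comparable.
2. Before adding sample buffer, spike some deletion lysate with HPr to about the test intensity. Lysate can slow small proteins, making pure standards misleading.
3. On the first gel, run pure HPr, spiked, test and deletion lysates together. Evidence for slowing comes from one other protein, so compare the first two lanes to check.
4. Accept bands matching the spiked lane and absent from the deletion, because correct HPr may run above pure HPr.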